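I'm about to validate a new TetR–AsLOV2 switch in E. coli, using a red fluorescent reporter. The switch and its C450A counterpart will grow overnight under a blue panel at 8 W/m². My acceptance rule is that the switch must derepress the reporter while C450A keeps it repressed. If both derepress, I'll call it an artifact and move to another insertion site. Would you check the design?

Your rule could reject a working switch. AraC–AsLOV2 loses activity despite C450A when *E. coli* spends 16 hours in continuous blue light at roughly 6 W/m². My own reading is that the domain eventually enters its lit state anyway. TetR might do the same.

Grow C450A and plain TetR at 8 W/m² for your entire overnight period, alongside duplicates in foil. Should light shift C450A but leave plain TetR alone, the mutant is no valid negative control. Judge your switch against its own wrapped culture, and keep the insertion site in play even if both hybrids respond.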